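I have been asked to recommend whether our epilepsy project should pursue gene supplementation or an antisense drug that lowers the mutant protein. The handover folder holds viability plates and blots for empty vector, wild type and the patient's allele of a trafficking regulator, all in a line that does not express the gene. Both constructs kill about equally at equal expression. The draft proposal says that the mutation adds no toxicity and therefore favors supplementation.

These readings come from plasmid protein acting on top of whatever the host already makes, including any redundant paralog. That sum might make wild type lethal and disguise a harmful mutant, which supplementation would leave in place.

I will blot for paralogs first. If one is plentiful, I will rerun all three plasmids with and without silencing it, scaling each to its own siRNA's vector control. If only the mutant still kills after silencing, that suggests toxic gain of function and favors antisense. Before committing, I want to see whether lowering the mutant rescues patient cells.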